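Anyone tracing brain connections would expect the farthest destinations to light up last. Yet when a minute dose of manganese is placed in a mouse's cortex, even the remote brainstem can brighten on MRI within hours and be dimmer the next day. Transport is probably quick, and the supply soon spent. Allowing generous travel time can mean missing the arrival.

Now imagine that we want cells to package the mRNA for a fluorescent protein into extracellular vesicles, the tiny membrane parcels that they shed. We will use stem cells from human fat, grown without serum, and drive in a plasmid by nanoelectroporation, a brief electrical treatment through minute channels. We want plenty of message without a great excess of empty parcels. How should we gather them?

Here too is a single dose followed by a journey that sounds slow, inviting us to wait while a fleeting response comes and goes. The pulse is our injection, and the culture fluid our distant target. Fluid stores what arrives, however, so we would lose good vesicles by discarding it early, or dilute them by collecting too long.

As it happens, vesicle mRNA in these cells peaks at about 8 hours, as soon as the cells' own level does, then falls quickly. Shedding peaks at about 12 hours and the cells stay rich in message, so neither proves that loading continues. Collect and replace the fluid every 4 hours in a pilot, counting both mRNA copies and particles. Begin with a harvest spanning 0–16 hours, and shorten it if the last fractions contribute many parcels but little message.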